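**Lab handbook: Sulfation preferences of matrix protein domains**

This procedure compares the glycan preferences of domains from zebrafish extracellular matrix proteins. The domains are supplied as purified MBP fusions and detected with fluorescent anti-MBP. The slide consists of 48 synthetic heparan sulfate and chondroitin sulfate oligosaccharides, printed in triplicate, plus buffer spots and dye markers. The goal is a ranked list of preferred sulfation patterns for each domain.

1. **Use ordinary binding buffer, after checking the print list.** Maltose-binding protein (MBP) gives false hits on starch fragments and related α-glucans, where even 10 mM maltose can fall short and maltotriose is the better competitor. This slide holds only glycosaminoglycans, so neither sugar is needed. Use PBS, pH 7.4, with 0.1% BSA.
2. **Block the slide and apply the domains at equal molarity for an hour.** Matching the conditions makes the profiles comparable.
3. **Include MBP-only and antibody-only wells.** These routine controls reveal nonspecific sticking by the tag or detection reagent.
4. **Rinse, then incubate with anti-MBP in the dark.** Rinsing removes free fusion that would consume antibody, and darkness protects the dye.
5. **Wash twice with 0.01% Tween-20 in PBS and once with PBS alone, then spin dry.** The last wash limits detergent residue.
6. **Scan below saturation and rank the background-subtracted signals.** Retain glycans positive in all three spots and negative in the controls, because these can be attributed to the domain.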